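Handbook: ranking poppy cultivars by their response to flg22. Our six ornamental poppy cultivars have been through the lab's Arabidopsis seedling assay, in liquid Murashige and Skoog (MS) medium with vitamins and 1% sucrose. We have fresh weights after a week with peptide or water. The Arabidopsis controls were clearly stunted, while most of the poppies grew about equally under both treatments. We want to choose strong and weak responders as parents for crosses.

Repeat the assay without sucrose before choosing parents. Sucrose can mask inhibition in poppy. Arabidopsis responds despite it, so that control verifies only the peptide.

1. Germinate seeds on solid MS for two to five days. Sucrose is acceptable before treatment.
2. Pilot 0% and 1% sucrose, each with water or 5 µM flg22. Match MS strength and replace neither medium, because the limited evidence has not fully isolated sugar as the cause.
3. Grow at least eight seedlings per treatment in 24-well plates (500 µL, pH 5.7) for five to seven days, at 23–25 °C under 16-hour days.
4. Calculate 100 × (1 − mean treated weight / mean mock weight) per cultivar, medium, and experiment, since baseline growth varies. Expect sucrose-free poppies to end up roughly a quarter lighter with peptide.
5. Repeat independently, and rank cultivars without sucrose if controls are healthy. Report differences that vanish as medium-dependent.
6. Check remaining nonresponders for a reactive oxygen burst with luminol on leaf discs, because weight alone cannot establish insensitivity.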